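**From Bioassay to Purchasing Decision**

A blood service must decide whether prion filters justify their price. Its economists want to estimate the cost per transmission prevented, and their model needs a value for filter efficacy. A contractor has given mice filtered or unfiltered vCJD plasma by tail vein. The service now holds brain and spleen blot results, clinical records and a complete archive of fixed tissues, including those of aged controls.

First obtain spinal cord immunohistochemistry for prion protein (PrP) on every mouse, including healthy survivors and controls. Intravenous plasma can produce deposits confined to the cord, or transmissible disease without detectable abnormal PrP. Blots miss both, potentially making each prevented transmission look too cheap.

Compute efficacy as 1 − (filtered attack rate ÷ unfiltered attack rate) three times. Count blot positives, then add mice with specific deposits, then add those with unexplained neurological signs or lesions exceeding controls. Carry each estimate and its confidence interval through the model, noting that these forms are unconfirmed in humans.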